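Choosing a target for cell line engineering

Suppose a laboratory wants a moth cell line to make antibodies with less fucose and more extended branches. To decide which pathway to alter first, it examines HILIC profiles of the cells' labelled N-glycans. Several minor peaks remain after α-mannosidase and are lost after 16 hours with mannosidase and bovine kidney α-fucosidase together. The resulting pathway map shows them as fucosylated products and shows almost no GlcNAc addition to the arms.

A pathway map is only as reliable as its peak assignments, and here one error could distort both conclusions. Terminal GlcNAc blocks mannosidase on the arm that carries it, whereas core fucose offers no such protection. Bovine kidney fucosidase preparations can contain β-N-acetylglucosaminidase at levels reaching about 0.2%. Prolonged digestion may therefore unblock minor hybrid or truncated complex glycans, which mannosidase then consumes. Scoring these losses as fucose exaggerates fucosylation while hiding the very GlcNAc transfer that the laboratory hopes to increase.

Two measurements should precede the choice of target. First, a separate aliquot is digested with glucosaminidase only, and peaks that shift relative to an untreated control are classed as GlcNAc-terminated. Second, mass spectrometry establishes composition, with fucose accounting for 146.06 Da and GlcNAc for 203.08 Da. A glycan may belong to both classes. The map is then redrawn using undigested peak areas.

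Direct evidence for this interference is limited. A given lot can be checked by seeing whether it removes GlcNAc from a non-fucosylated standard under identical digestion conditions.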